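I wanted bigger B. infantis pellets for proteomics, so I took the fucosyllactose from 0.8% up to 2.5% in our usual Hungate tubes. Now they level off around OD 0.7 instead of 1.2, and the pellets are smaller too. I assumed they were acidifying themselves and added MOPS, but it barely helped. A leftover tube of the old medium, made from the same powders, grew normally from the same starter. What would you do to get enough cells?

I'd go back to 0.8% and grow three or four times the volume, in anaerobic serum bottles or pooled Hungate tubes. B. infantis yield on fucosyllactose can peak below 1% and then fall, so the higher concentration is the likeliest cause. Around 50 mL per replicate is usually ample for proteomics. Harvest at a consistent point in exponential growth, around OD 0.6 to 0.8, and wash twice in cold PBS to remove medium peptides.

Your old tube largely clears the starter and powders at their usual doses. Acidification alone should stop growth near the old density, so the lower plateau suggests inhibition. The mechanism is unknown and the optimum may vary with strain and medium, so to find yours, follow a series from 0.2 to 2.5% for 72 hours.

Preparation could also contribute. If you autoclave the sugar in the medium, consider heat degradation products, especially if the new tubes are browner. Adding filter-sterilised sugar afterwards avoids those.

If you already add it separately, tripling the stock volume may have introduced oxygen or diluted the nutrients, so make the stock in reduced medium. Also consider a preparation slip or an impurity that matters at the higher dose. Osmotic stress is less likely, as you added only about 35 mM sugar.

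To separate these, use one fresh base to compare 0.8% and 2.5%, each autoclaved and filtered, measuring starting and final pH. Rescue by filtering implicates heat, poor growth throughout implicates the base, and low yield in both 2.5% tubes points to the sugar concentration or its stock. Leave out the MOPS, which buffers poorly below pH 6.5.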